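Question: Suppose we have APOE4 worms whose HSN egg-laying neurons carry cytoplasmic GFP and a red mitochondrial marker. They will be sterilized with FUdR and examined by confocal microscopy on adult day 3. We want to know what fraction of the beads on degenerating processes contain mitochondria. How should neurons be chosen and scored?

Model answer: The obvious method selects on one conspicuous consequence of damage. Selection of that kind loses real cases whenever the consequence requires something extra. Bacteria can cohere, for instance, yet fail a settling test because they never form sinking clumps. Among APOE4 worms, selecting beaded neurons omits continuous axons with abnormal kinks or hooks, and so can understate how many neurons are affected.

Such neurons may well be passed over here. However, the denominator is beads, and a neuron without any contributes to neither part of the fraction. Its omission cannot change the answer.

Select beaded processes in the green channel, without viewing the red. Collect two-colour stacks, outline every bead, and then score each for mitochondrial signal. Report the fraction containing mitochondria, with uncertainty that allows for several beads coming from one animal.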